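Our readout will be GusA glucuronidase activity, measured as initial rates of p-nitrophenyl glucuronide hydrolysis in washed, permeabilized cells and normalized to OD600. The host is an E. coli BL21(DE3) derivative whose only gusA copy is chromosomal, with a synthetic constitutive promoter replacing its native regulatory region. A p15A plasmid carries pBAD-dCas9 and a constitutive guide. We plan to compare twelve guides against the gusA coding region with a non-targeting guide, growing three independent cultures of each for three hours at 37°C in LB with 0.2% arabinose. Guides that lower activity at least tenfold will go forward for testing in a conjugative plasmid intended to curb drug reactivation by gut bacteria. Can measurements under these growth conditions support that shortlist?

A tenfold fall in activity requires both transcriptional repression and loss of the GusA already present. Because GusA is stable, that loss comes mainly from dilution, which takes at least 3.3 doublings. At 25 to 30 minutes per doubling, three hours in LB allows about five or six after a short induction lag. Inherited enzyme would then contribute roughly 2 to 3% of control activity, provided the cultures have room to keep growing.

Arabinose is a nutrient as well as an inducer, and BL21(DE3) can consume it. However, 0.2% is 2 g/L, enough to build roughly two OD600 units of biomass even as the sole carbon source. A dilute culture also feeding on LB should not exhaust it in three hours. LB contains too little glucose to block pBAD appreciably, and sugar effects on native gusA regulation are removed by the synthetic promoter.

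Expression of dCas9 can burden cells, but the non-targeting control shares that burden. A toxic guide would slow dilution of GusA, so after normalization to OD600 it would tend to look weaker and is unlikely to be a false hit. Leaky dCas9 expression would only start the intended repression early.

Blocking gusA can also silence the downstream glucuronide transport genes, which would exaggerate knockdown in intact cells. Permeabilization bypasses transport, while washing removes medium components and pH differences that could affect the p-nitrophenol signal. Initial rates should therefore track enzyme content.

These conditions can support the shortlist. The screen should proceed as planned, with cultures started dilute enough, around OD600 0.01, to grow throughout the three hours.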